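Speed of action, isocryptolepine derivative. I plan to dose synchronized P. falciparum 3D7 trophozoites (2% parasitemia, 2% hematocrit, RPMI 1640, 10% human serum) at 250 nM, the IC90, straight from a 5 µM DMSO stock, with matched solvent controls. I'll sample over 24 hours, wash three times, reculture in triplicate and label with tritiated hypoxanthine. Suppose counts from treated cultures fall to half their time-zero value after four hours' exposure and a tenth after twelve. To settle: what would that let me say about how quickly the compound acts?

The solvent dose follows from the dilution. Reaching 250 nM from a 5 µM stock is a twentyfold dilution, which leaves 5% DMSO, roughly 0.7 M. P. falciparum assays normally keep it at or below about 0.5%, and growth suffers at around 1% and above. At 5%, hours of exposure should seriously injure trophozoites. DMSO also enters red cells, so washing into ordinary medium adds an osmotic shock that may lyse fragile infected cells.

Matched controls would reveal this damage but could not repair the comparison. Against time zero, solvent and drug effects are combined. Against a badly depleted solvent control, the ratio describes drug action in already injured parasites, and the two effects need not be independent.

The other materials matter less. Serum binds some compound and supplies competing hypoxanthine, but consistently across samples. A weakly basic compound may linger in the digestive vacuole through washing, lengthening the effective exposure, which can be checked by washing immediately after dosing at time zero.

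The fall to half at four hours and a tenth at twelve would therefore not establish how quickly the compound acts. DMSO alone could plausibly produce much or all of it, and the solvent controls will probably fall steeply too. The remedy is a stock of at least 250 µM, giving 0.1% DMSO or less, with both solvent-matched and untreated cultures. The IC90 should be rechecked if it was measured with similarly high solvent. If the decline persists while those controls stay healthy, it would support loss of recoverable growth within hours.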